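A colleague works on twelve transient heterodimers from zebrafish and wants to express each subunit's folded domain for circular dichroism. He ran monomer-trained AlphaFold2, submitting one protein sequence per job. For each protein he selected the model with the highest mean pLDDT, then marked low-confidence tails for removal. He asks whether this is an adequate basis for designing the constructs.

His selection is reasonable. Confidence scores deserve a second opinion when monomer-trained AlphaFold2 has placed two chains together and the question is whether their docking is right. Both chains can then be well folded in a wrong arrangement, and interface energy after constrained relaxation tends to separate good poses from bad ones better. Labs have had mixed results with that approach, so anyone adopting it should check it against related solved complexes.

Here, however, each job contained one sequence. The models have no docking pose to judge and no interface between chains to score. He is asking about local structure within a chain, which is what pLDDT estimates.

He should keep the selected models and read pLDDT residue by residue, placing boundaries just outside the confident domains and avoiding cuts through helices or strands. The PAE plots will help show which segments form a single unit. A low-confidence tail may still matter for partner binding, which is worth remembering in later assays. For the planned spectra, he can proceed to small-scale expression tests.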